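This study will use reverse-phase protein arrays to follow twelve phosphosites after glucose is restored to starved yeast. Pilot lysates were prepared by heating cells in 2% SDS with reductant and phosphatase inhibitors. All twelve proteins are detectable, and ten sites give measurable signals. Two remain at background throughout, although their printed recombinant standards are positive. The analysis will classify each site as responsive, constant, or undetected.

The two blank sites will remain unclassified until extraction has been checked. Hot SDS can abolish a phospho-signal despite inhibitors and good total-protein detection. Success at ten other sites does not exclude this, and printed standards bypass lysis, so they will not be used to set upper limits.

Cultures sampled before and after glucose addition will each supply two flash-frozen pellets. One will follow the pilot procedure. The other will undergo cold glass-bead lysis in Triton buffer with phosphatase and protease inhibitors, then be divided into unheated and heated portions after SDS addition. All preparations will be printed together at matched protein and buffer concentrations.

For each preparation, we will divide background-corrected phospho-signal by total signal, treating this as a relative measure rather than occupancy. Signal recovered only by bead lysis will be labelled preparation-dependent, verified by western blot against a viable site mutant, and remeasured across the time course. Persistent blanks will prompt a pre-lysis phosphoprotein spike before any enrichment.

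Because support for such losses is slight, hot SDS will be retained wherever it performs at least as well.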